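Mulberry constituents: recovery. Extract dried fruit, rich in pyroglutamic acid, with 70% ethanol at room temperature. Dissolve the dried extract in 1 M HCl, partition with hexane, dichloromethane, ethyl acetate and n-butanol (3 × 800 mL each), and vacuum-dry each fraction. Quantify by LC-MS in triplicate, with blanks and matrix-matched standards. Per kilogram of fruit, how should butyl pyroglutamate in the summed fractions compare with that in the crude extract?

The n-butanol step brings a carboxylic acid, a primary alcohol and a strong acid together, which are the ingredients of a Fischer esterification. Butyl pyroglutamate is exactly the ester that the fruit's pyroglutamic acid would give, so the workup could make the compound whose recovery it is meant to measure.

For this to matter, enough precursor must reach the butanol and react. Pyroglutamic acid is un-ionised at this acidity, but it is polar enough that much of it will survive the earlier washes and enter the three butanol extracts. Wet butanol also carries over HCl. Water limits esterification during partitioning, but vacuum drying removes it as an azeotrope, leaving the precursor and acid in a large excess of increasingly dry butanol, usually with warming. Even slight conversion counts. As a rough illustration, esterifying 1% of 1 g of pyroglutamic acid gives about 14 mg of ester, which would swamp a trace natural constituent.

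The summed fractions should therefore contain more butyl pyroglutamate per kilogram of fruit than the crude extract, probably far more, with the excess concentrated in the butanol fraction. The crude extract has never met butanol and may contain none that is detectable. The size of the excess depends on drying time and temperature. Solvent blanks lack the precursor, and matrix-matched standards correct for ionisation effects, so neither will expose the reaction. Triplicates will simply reproduce it.

Use the crude extract to judge natural occurrence, and do not report the fraction total as a recovery. To confirm the source, carry isotopically labelled pyroglutamic acid through the workup and look for labelled ester. For a valid mass balance, replace the acidic butanol partition with a butanol-free separation, such as reversed-phase solid-phase extraction using water and acetonitrile.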